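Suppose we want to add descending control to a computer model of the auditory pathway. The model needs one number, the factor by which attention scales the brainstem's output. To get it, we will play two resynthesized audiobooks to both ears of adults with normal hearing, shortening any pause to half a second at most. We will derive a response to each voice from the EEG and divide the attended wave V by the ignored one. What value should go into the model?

That ratio will absorb anything that lifts one waveform, wherever it comes from. When a voice stops for half a second, the cortex responds strongly, and its response depends on whom you are following. Deconvolution spreads this into a slow displacement that begins before zero lag and is still there at wave V. Fit it, and you have given your model brainstem a property of the cortex.

So go to the individual voice tracks and mark every silence longer than 490 ms. Wherever either voice has a mark, replace the filtered EEG with zeros, keeping the time axis intact. Derive both responses from this same signal, and make sure their baselines coincide before zero.

The numerator and denominator must also come from identical speech. Sharing a narrator is not enough, since two stories can evoke unequal responses in someone listening passively. Give each passage a turn as target and as distractor, and counterbalance the order.

You should then expect a ratio indistinguishable from one. Keep the model's gain at one unless this controlled estimate supports something else.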